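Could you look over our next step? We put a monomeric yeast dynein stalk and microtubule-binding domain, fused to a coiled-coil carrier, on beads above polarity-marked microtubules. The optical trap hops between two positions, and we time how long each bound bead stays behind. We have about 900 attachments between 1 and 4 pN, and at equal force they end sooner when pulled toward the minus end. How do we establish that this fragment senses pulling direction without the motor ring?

Most people would fit lifetime against plateau force for each direction and compare the curves. That assumes the bond forgets how the force arrived. A hopping trap can load it at tens of thousands of pN/s, and can produce an asymmetry that disappears under gentle loading. Neither extra events nor dropping early releases will repair a bond altered by the hop. Measure the same preparation with slow ramps first.

1. Park the trap and sweep the stage back and forth along the microtubule at constant speed. Aim for 5–6 pN/s, using 0.025 pN/nm at 225 nm/s for weak binding or 0.06 pN/nm at 90 nm/s for strong binding.
2. Accept only attachments starting at zero force, rejecting any that form before the bead has recentered.
3. Fit a line to the final 200 ms before each rupture to obtain the real loading rate r(F). Compliance lowers it and makes it vary with force.
4. Calculate k(F) = r(F)p(F)/S(F) for each direction, where p is the rupture-force probability density and S is the fraction still bound at F.
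5. Bootstrap confidence intervals, and compare forward and backward rupture forces with a Kolmogorov–Smirnov test.
6. Run the complete, nucleotide-free motor domain as a positive control. Expect it to hold about 1 pN more backward.
7. Check low-force rates against unloaded fluorescence lifetimes, allowing for faster release from vertical trap forces.
8. Verify the stalk registry by cross-linking the helices and comparing with a similarly cross-linked motor domain. The carrier alone may not hold it.

The deciding comparison is an overlay of ramp and hop rates, one direction at a time. If they agree, your existing data stand. Otherwise, report the asymmetry as protocol dependent and vary the hop's rise time. Evidence for this problem is limited to one dynein fragment, and the loading spike is only a suspected cause, with no known safe threshold.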